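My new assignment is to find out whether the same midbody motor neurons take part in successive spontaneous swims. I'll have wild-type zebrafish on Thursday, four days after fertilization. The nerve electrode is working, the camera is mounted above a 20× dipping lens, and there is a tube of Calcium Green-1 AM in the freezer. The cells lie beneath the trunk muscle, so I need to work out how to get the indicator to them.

My instinct is to dig, but that could sever the axons I want to record and let dye into interneurons. Skinning is enough. Motor axons seem to collect dye from intact muscle, and sensory neurons take up little.

I'll dissolve 50 µg in 20 µL of 1:4 Pluronic F-127:DMSO and dilute 1:50 with Ringer's. With the fish in 0.02% tricaine, I'll peel both sides, spare the muscle, and allow sixty minutes in dye under foil. Rushing may leave the somata faint.

Next come a thorough wash, 0.1 mM α-bungarotoxin and tricaine washout. I'll acquire at 20 Hz with the electrode on an intermyotomal cleft. After background subtraction, I'll mark cells active in each swim when (F − F0)/F0 exceeds 10%, using ten quiet frames as baseline and checking the noise. Then I can compare participants across swims.

I should reach upward of four in five local motor neurons, with perhaps one labeled cell in twenty being something else. Those estimates are lightly supported and depend on Rhod-2 as a proxy. I can check them by loading Rhod-2 AM into motor neuron GFP fish.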